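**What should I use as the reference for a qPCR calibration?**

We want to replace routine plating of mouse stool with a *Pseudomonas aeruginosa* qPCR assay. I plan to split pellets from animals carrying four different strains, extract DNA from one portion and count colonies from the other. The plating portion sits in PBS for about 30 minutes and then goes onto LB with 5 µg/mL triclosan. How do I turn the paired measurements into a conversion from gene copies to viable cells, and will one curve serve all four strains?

**Best answer:** Change the reference counts before fitting anything. Your PBS hold can leave cells viable yet unable to make colonies on LB-triclosan, despite their usual resistance. In stool, one strain might read accurately and another tenfold low. You would then conclude that they need separate curves, or blame the excess copies on dead cells. The loss also seems to depend on plating density, so a single multiplier will not rescue the calibration.

First, replace the plates with Vogel–Bonner minimal (VBM) agar containing no triclosan. It selects metabolically and recovers PBS-exposed cells well. If you are tied to triclosan, use LB broth for every wash, homogenization and dilution, keeping everything cool and brief. That route still needs validating in stool.

Second, verify the choice, as these findings rest on one laboratory's work. For each strain, process three independent cultures in PBS and in LB with your actual timing and temperature. Plate each on plain LB and the selective medium, and pick a combination with a selective-to-plain count ratio close to one. Do not omit the PBS hold from this test. Also plate stool from uninoculated mice to make sure the background is suppressed. Commercial Pseudomonas isolation agar tends to lose fewer colonies, but it contains triclosan and needs the same check, as would a different buffer.

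Third, weigh each plating portion, homogenize it in 1 mL, and run a series of 20 µL into 180 µL. Plate several levels. Counts should drop about tenfold each time, and any series that collapses should be redone on VBM.

Fourth, compute CFU/g = colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams).

Finally, regress log CFU/g on log copies/g, and test whether slopes or intercepts differ by strain. Use one curve if the differences are negligible for your purpose, remembering that qPCR also detects DNA from dead cells.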